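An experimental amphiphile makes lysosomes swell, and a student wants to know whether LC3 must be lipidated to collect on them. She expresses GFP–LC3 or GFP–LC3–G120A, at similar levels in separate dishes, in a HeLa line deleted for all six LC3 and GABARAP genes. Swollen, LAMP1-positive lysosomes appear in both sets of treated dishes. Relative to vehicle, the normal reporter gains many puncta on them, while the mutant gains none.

Each count is the sum of background puncta, B, and any induced recruitment. Let L be recruitment that needs lipidation and U be recruitment that does not. Subtracting each reporter's vehicle count removes B, leaving approximately:

Δ(normal) = L + U

Δ(G120A) = f × U

Here f is the fraction of the mutant's potential recruitment that survives any competition from untagged protein.

In wild-type cells, endogenous lipidated LC3 might push f toward zero. A flat mutant response would then say little about U, and both reporters would need testing in ATG5 knockouts. Such competition is plausible but unproven.

This student's cells have no endogenous LC3 or GABARAP, and the reporters are in separate dishes. The G120A cells therefore contain no lipidated competitor, so f = 1 and Δ(G120A) estimates U directly.

The ordinary comparison applies: L = Δ(normal) − Δ(G120A). Because the mutant gains no puncta although its target lysosomes form, U is approximately zero and L accounts for the response. She can report that the data support a lipidation requirement in these cells, without adding an ATG5 knockout.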